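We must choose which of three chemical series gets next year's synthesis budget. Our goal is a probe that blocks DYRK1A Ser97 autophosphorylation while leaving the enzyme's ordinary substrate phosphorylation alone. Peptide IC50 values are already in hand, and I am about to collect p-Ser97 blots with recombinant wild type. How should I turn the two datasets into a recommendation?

Change the protein before collecting those blots, because your decision requires a Ser97 signal that actually forms during the incubation. This site is modified during folding. Mature wild type will not refill it after dephosphorylation, and cold-expressed wild type is unresponsive too.

Use Y319E or Y319D, which stands in for the activation-loop phosphorylation apparently needed beforehand. Avoid the corresponding Tyr321 variants, which aggregate. Produce it from a cold-shock vector in E. coli with 1 mM IPTG for 24 hours at 6 °C, and purify it cold without phosphatase. Verify that ATP strengthens an initially faint p-Ser97 band.

Next, preincubate with each compound and react with 100 µM ATP for two hours at 37 °C. Fit a four-parameter logistic curve to (compound − no ATP)/(vehicle − no ATP). Divide the peptide IC50, measured at matching ATP, by the Ser97 IC50. Favour a potent series with a high ratio and intact tyrosine phosphorylation. Peptide data alone can undervalue such compounds a hundredfold or more.

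Before committing the budget, test the leaders on wild type by dosing cells before induction, since the mutant probably models folding only partly.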